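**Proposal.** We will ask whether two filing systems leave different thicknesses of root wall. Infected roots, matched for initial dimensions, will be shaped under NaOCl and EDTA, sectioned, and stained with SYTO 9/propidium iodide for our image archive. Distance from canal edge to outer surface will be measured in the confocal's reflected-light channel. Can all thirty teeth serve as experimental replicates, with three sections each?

**Review.** Unequal starting anatomy would be most readers' objection, but your matching answers it. I also considered that you are exposing a porous solid to dyes, since surfaces can retain solutes and yield misplaced signal, as when a chromatography system carries peptide into the next sample. Dentin treated with NaOCl and EDTA can stain red without bacteria, probably by holding dye, so a study of killing would need some teeth reserved as treated, uninfected controls.

Your sections may well show that staining. It misleads only when red is read as death, however, and it cannot move the edges that you locate by reflection. Use all thirty teeth, fifteen per system, and compare thickness at matching root levels, with sections nested within tooth.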